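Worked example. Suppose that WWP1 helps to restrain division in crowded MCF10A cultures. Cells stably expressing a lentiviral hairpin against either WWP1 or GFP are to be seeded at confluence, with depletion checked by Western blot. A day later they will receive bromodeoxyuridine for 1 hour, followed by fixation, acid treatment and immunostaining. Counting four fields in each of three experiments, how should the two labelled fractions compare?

The WWP1 knockdown cultures should have a higher fraction of bromodeoxyuridine-positive nuclei than the GFP hairpin controls. Crowded MCF10A cells largely arrest in G1, so few control cells will be replicating DNA during the one-hour pulse. Removing part of that restraint lets more enter S phase and take up the label.

A hairpin can also silence unintended genes, but to erase or reverse this difference it would have to suppress proliferation strongly enough to offset WWP1 loss, and nothing here suggests that. With depletion confirmed on the blot, expect an increase. Pool the four fields within each experiment and compare the three pairs of labelled fractions.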